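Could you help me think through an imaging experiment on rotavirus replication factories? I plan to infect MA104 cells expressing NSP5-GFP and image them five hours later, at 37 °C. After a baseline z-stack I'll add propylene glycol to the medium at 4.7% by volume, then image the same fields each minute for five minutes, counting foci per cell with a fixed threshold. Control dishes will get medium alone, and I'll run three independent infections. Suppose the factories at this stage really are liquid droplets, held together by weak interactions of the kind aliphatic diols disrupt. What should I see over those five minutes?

Let's put the dose on the board first. Propylene glycol at 4.7% by volume is roughly 0.6 M. It is a small diol that crosses membranes readily, so it should reach the factories well within our imaging window. It is milder than hexanediol, but at this concentration we can reasonably expect it to weaken the interactions we have assumed hold the droplets together.

Now, could we lose foci because the cells lose NSP5? We would need most of the protein to vanish within five minutes. Even a complete block of translation leaves the existing pool in place, and degradation would need a half-life of a minute or two, which is implausible here. Leakage would require holes large enough to pass a GFP fusion, and such a brief exposure to this relatively gentle diol is unlikely to make them. Our images also distinguish the possibilities, since dissolution conserves total cell fluorescence while leakage lowers it.

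We should also consider the osmotic step. Cells may shrink briefly, concentrating their contents and shifting the focal plane, but this eases as the glycol equilibrates. Taking z-stacks at each time keeps displaced foci in view, and our medium-only dishes account for bleaching and the disturbance of addition.

So we should see the foci fade and disperse rapidly, with counts per cell falling steeply in the first minute or two and staying low through five minutes. Diffuse cytoplasmic GFP should rise while total fluorescence stays about constant. A few larger or more mature factories may linger, and our fixed threshold will score shrinking foci as gone slightly before they fully dissolve. Control counts should remain essentially steady. If we then wash out the glycol, we should see foci reform over the following minutes.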